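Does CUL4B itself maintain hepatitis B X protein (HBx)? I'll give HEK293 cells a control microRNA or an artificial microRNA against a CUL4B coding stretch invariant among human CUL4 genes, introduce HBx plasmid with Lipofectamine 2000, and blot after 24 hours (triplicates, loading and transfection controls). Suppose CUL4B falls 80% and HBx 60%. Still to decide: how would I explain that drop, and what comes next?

Let's start by drawing what the microRNA can bind. Humans have two CUL4 genes, CUL4A and CUL4B, and HEK293 cells express both. If the target stretch is invariant between them, both transcripts carry a perfect site. With CUL4B down 80%, we should expect substantial CUL4A loss too, even if the amounts differ.

Does that matter for HBx? Both cullins bind DDB1, and HBx joins their ubiquitin ligase complexes through DDB1. So we have probably depleted two closely related scaffolds, either of which could influence HBx abundance. CUL4A loss, or the combined loss, could account for much or all of the 60% drop. Our loading and transfection controls cannot separate these possibilities.

We could also be silencing unrelated genes through partial matches. That repression is usually modest, and it would have to hit something that strongly affects HBx while sparing the transfection control. It is possible, but much less likely than an effect through the perfectly matched paralogue.

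So we would explain the result as reduced HBx after probable combined CUL4A and CUL4B knockdown, with CUL4B's own role unresolved. Next, we blot the existing lysates with a CUL4A-specific antibody. We then target each paralogue separately, using two microRNAs against unique sequences such as their untranslated regions, confirm that the other is spared, and include the double knockdown. We also add back microRNA-resistant CUL4B or CUL4A. If selective CUL4B loss lowers HBx and resistant CUL4B restores it, we can say that CUL4B maintains HBx. If only the double knockdown works and either protein rescues, they are redundant. HBx mRNA measurements and a cycloheximide chase would then tell us whether the effect is on protein stability.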